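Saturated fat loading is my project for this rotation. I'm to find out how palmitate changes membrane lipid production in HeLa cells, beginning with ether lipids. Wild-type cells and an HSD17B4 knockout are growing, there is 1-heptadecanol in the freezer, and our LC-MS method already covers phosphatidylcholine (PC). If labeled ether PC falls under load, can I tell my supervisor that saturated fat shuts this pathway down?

I can't say that from PC. Palmitate does lower labeled ether PC markedly in wild-type HeLa, but labeled ether phosphatidylethanolamine (PE) declines only slightly. In the knockout, PC labeling stays the same while PE labeling climbs almost to normal. Our existing method would have me announcing a shutdown and missing a rescue.

Extra non-ether PC made from palmitate may crowd out other PC species in wild type, though that is only a possibility. I need PE in the method regardless.

I'll give both lines 40 µM heptadecanol for 24 hours, plus or minus 100 µM palmitate, and collect PE(O-39:7) as well as PC(O-37:4). After correcting each for its own class's internal standard and for protein, I'll remove the background measured in vehicle dishes that never saw heptadecanol. I won't merge them, since that would muddy both effects.

The loaded knockout goes next to its unloaded self and next to loaded and unloaded wild type, so I can see which line actually moves. My slides will describe fat loading class by class, and a rebound in PE alone will go down as ether PE rescue.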